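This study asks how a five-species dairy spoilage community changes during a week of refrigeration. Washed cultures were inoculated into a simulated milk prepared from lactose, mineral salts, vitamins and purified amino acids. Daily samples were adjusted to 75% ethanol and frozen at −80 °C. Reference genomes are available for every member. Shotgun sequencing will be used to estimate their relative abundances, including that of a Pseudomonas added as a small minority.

We will extract total DNA and sequence it directly. Host depletion is the better starting point for scarce bacteria in real milk, where animal DNA typically takes over 95% of reads, and it can work even after storage in 75% ethanol. Our medium was assembled from purified ingredients and contains no animal cells. Depletion would therefore free no sequencing capacity and could distort the proportions we want to measure.

Samples will be thawed, mixed and pelleted at 16,000 × g. After removing the supernatant thoroughly, we will bead beat and purify all samples under identical conditions, distributing the time points across extraction batches.

Quality-filtered reads will be mapped to the five genomes together. Each member's relative abundance will be its mean coverage divided by the sum of mean coverages for all five, and will be plotted against storage day.

A blank will be sequenced for each kit, because reagents can contribute Pseudomonadaceae DNA. Low Pseudomonas signals will be accepted only when they match the inoculated strain and clearly exceed that background.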